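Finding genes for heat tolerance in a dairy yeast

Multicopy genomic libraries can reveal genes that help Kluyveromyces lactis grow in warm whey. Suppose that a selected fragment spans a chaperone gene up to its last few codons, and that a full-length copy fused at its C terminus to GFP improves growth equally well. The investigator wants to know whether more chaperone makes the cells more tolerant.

Neither plasmid encodes the natural chaperone. A gene cut off before its stop is translated into the vector, and GFP likewise changes the protein's end. Such changes can themselves cause rescue, so the fusion may falsely confirm the hit. Sequence both junctions and translate to the first stop to identify the selected product. Then place the intact, untagged gene, with its own promoter and 3′ UTR, in the same vector. Compare all three plasmids and empty vector on shared plates. Attribute tolerance to quantity only if the untagged gene performs comparably.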